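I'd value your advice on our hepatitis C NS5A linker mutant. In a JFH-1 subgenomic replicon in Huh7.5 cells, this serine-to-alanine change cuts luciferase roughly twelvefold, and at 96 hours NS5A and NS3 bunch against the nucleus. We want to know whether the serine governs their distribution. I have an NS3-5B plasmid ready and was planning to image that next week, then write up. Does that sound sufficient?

Keep the plasmid as supporting evidence, but verify whatever it shows in replicating cells. Some NS5A mutants cluster under T7 expression yet look normal in replicons.

Your priority is two domain II mutant replicons that are equally impaired. At 96 hours, confirm comparable NS5A levels and luciferase, normalized to four hours and then to wild type. Image them beside your mutant and wild type, measuring punctum distances from the nucleus. Clustering unique to yours argues against low replication alone, whereas shared clustering leaves specificity open. Published results disagree, so check reproducibility in your own cells.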